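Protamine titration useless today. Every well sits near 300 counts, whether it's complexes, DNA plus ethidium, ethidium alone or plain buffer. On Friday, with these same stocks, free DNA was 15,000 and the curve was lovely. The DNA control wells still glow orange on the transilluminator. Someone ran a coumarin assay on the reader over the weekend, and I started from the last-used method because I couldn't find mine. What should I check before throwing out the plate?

Check the wavelengths first, because the reader is almost certainly still using the coumarin settings. Those typically collect blue emission around 450 nm, whereas ethidium emits near 600 nm. Your glowing controls show that the DNA and dye are working, and getting the same counts as plain buffer means the reader is seeing only background.

Set excitation to about 525 nm and emission to about 600 nm. On a filter instrument, check which filters and dichroic mirror are physically installed, as they may have been swapped. Friday's results file may list the settings in its header, which would let you copy them exactly. Choose top reading and the correct plate type, then set the gain and read height on a DNA plus ethidium well, since a gain chosen for bright coumarin could be much too low.

Test just free DNA, ethidium alone and buffer. Free DNA should be well above the other two, although it won't necessarily read 15,000 unless the settings match Friday's. If it is, reread the whole plate. If all three stay flat, check the plate orientation and selected wells, then try another reader. A gel imager can also give you a rough curve from an unsaturated exposure.

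Meanwhile, keep the plate covered and dark. It should still be usable after a few hours, but note the longer incubation when comparing it with Friday's. Once it reads properly, save the method under your own name.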